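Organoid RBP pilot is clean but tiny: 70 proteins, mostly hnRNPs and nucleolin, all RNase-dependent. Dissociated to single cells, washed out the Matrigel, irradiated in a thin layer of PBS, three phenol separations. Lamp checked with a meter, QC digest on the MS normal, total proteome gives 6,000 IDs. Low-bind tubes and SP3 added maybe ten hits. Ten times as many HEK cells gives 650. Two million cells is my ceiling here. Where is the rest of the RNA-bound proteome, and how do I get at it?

My best bet is that the rest was never crosslinked in detectable amounts. UV links only a small fraction of each protein, and abundant, efficient crosslinkers like hnRNPs and nucleolin are what remain visible at low input. Organoid cells may also contain much less RNA than HEK cells, making the real gap more than tenfold.

I'd first try mild formaldehyde, which can recover much more protein. Fix in 0.1% in PBS for 10 minutes at room temperature, quench with 125 mM glycine for 5 minutes, and heat the resuspended interphase at 95 °C for 20 minutes before RNase digestion. Yield and purity are uncertain in organoids, so blot equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preps. I'd want more hnRNP C and SRSF1, still RNase-dependent, without histone H3 or actin. Formaldehyde can capture indirect partners, so confirm key hits with UV.

If yield stays low, measure RNA per cell in both, then process HEK at two million cells and at an RNA-matched input alongside the organoids, saving each fraction.

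1. If RNA-matched HEK does equally poorly, input is limiting. I'd switch to DIA on a short, low-flow gradient, inject nearly everything, and search with a library from the large HEK prep or, better, pooled organoids. Adding about 0.015% DDM helps keep dilute peptides off the plastic.
2. If small HEK preps also recover proportionally less HuR by blot than large ones, I'm losing the barely visible interphase. Low-bind tubes and SP3 can't rescue that. I'd halve the extraction volumes, leave a generous margin around the interphase and try two separations, rechecking RNase dependence.
3. If RNA-matched HEK does much better, I'd suspect dissociation or crosslinking. Dissociation stress can shut down translation and degrade RNA, so I'd check RNA integrity and try cold Matrigel removal with minimal dissociation. For UV, I'd compare 200, 400 and 800 mJ/cm², taking the lowest dose at which recovery plateaus.

If DIA isn't enough, my next move is TMT with a carrier channel of enriched HEK material at about 10 to 20 times one sample, leaving the channels affected by its isotopic impurities empty. That favours proteins shared with HEK, and each hit still needs enrichment over an uncrosslinked or RNase control.

A few hundred proteins would be a good result at this input. Failing that, I'd pool enriched material across harvests for one deep catalogue, then follow selected candidates by PRM in individual samples.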